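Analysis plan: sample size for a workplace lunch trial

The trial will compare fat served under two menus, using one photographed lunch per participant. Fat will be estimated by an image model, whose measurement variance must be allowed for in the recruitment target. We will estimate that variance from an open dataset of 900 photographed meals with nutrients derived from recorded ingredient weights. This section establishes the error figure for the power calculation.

Reference values will be audited before any residual is computed. If k of n labels are too high by a large amount E, residual variance rises from s² to about s² + kE²/n. Because E is squared, one absurd butter weight could dominate the estimate and lead us to recruit far too many people.

An analyst without access to predictions will review quartiles, standard deviations and extremes in each split, compare ingredient weights with ordinary servings, and reconcile their sums with stated totals. Flagged meals will be checked against their images. Weights will be amended only with independent support, after which mass and every nutrient will be recalculated. Authentic large servings will remain, and unrecoverable records will be omitted from the amended data. Each action will be documented.

For both released and amended labels, we will report mean absolute error, SD(d) and the agreement limits mean(d) ± 1.96 × SD(d), where d is predicted minus reference fat. Counts of amendments and omissions will accompany them. The power calculation will use the variance from the amended labels.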